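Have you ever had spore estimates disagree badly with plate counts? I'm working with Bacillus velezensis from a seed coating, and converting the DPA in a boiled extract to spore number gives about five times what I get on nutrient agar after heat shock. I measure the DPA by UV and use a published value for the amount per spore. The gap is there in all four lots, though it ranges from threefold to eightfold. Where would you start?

I'd start with the UV measurement, because my best bet is that some of that absorbance isn't DPA. Gaps like this are common, and several errors can multiply. These are the causes I'd consider, likeliest first:

- The extract contains other UV absorbers. Boiling releases dyes, binders, seed phenolics and nucleic acids. Wash the spores two or three times before extraction, and process seed coated without spores as a blank if you can get it. For each lot, also subtract the supernatant reading of an equal, unboiled aliquot. Intact spores hold their DPA in, so that reading is background or leaked DPA, though it misses contaminants released only by heat.
- The spores are clumped or stuck in the coating, so many give one colony. Soak in 0.05% Tween 80, vortex with glass beads and bath sonicate for a few minutes before diluting.
- The published value doesn't fit your strain. DPA per spore varies with spore size and sporulation conditions, which could explain twofold but hardly the variation up to eightfold. Measure your own on clean, chamber-counted spores.
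- Some spores contain DPA but don't form colonies, through damage or poor germination. Compare no heat, 65°C for 20 minutes and 80°C for 10 minutes, plate on tryptic soy agar too, and check at 24 and 48 hours.

The quickest way to separate these is to take your best and worst lots and get a DPA estimate, a plate count and a chamber count of phase-bright spores from the same suspension. If the chamber agrees with the plates, the fault is in the UV reading or conversion factor. If it agrees with the DPA, the plates are undercounting, and you'll see whether clumps are responsible.

Also scan the extract from 230 to 320 nm beside a standard, with excess calcium in both. Calcium DPA has peaks near 270 and 278 nm, whereas a broad 260 nm peak or a tail beyond 300 nm indicates contamination. If washing doesn't clear it, use terbium fluorescence with a spike recovery check, or HPLC.

For a viability or label claim, use the optimised plate count, since dead spores can retain DPA.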